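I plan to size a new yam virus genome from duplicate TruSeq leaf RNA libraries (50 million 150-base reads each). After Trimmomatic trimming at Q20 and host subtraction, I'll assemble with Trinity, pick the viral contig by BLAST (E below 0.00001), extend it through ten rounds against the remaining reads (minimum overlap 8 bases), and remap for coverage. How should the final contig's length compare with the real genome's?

The question is whether each join reflects a continuous RNA in the plant. Trinity builds from 25-base words supported by reads, so a well-covered viral contig is usually sound, although it often falls slightly short at the ends.

The extension step is much weaker. There are only 65,536 possible 8-base sequences. Even if host subtraction leaves just a million reads, roughly 15 to 30 will match a given contig end by chance, and more will match a poly(A) or other low-complexity end. Inside the genome, long true overlaps may outcompete these. At a real terminus there is no true continuation, so any accepted match adds foreign sequence, which the next round can extend using that transcript's own reads. Each round could add up to about 140 bases per end, or roughly 2.8 kb over ten rounds.

Remapping won't automatically expose this, because the added sequence came from those same reads and will have coverage. The BLAST hit only vouches for the viral portion. Look instead for abrupt depth changes and joins that no reads or pairs properly span. Repeat the extension with overlaps of about 40 bases or more and several supporting reads, then establish the ends by 5′ and 3′ RACE.

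As planned, the final contig will probably be longer than the real genome, potentially by hundreds of bases to a few kilobases, with a genuine viral core and spurious ends.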